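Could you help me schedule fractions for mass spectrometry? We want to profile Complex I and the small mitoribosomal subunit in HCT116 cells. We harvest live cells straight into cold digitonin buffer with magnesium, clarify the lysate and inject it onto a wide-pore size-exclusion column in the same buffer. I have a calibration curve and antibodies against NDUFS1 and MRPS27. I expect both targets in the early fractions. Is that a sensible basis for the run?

Yes, plan around their assembled sizes. These two complexes can turn up as monomers when formaldehyde-fixed cells are extracted in SDS, because survival then depends on covalent links that may be scarce in the matrix. Your cells go directly into cold digitonin, which generally preserves the noncovalent contacts holding them together. Crosslinking efficiency plays no part in your experiment.

1. Use your calibration to locate the void volume and the region from about one megadalton upward.
2. Expect the small subunit around a megadalton, with some of its proteins earlier in complete mitoribosomes. Keep the magnesium in the buffer throughout.
3. Expect Complex I at a megadalton or more, since bound detergent adds size and digitonin retains respiratory supercomplexes.
4. Collect the whole run and locate the peaks with your two antibodies. Submit those fractions with enough neighbors to define both edges.
5. Confirm that each complex's subunits share a peak, and avoid assigning masses to anything in the void.

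You can go ahead with the preparation you have.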